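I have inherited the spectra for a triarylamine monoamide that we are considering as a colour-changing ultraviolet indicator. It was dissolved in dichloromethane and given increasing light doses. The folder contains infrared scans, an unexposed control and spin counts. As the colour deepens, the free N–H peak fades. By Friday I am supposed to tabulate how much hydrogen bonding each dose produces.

I will head the exposed column "at most", because photo-oxidation also removes free N–H absorbance. Can I just subtract the spin count? No, since a few percent of radical cations can affect several times as many molecules, apparently by forming mixed-valence aggregates. Nor can I cite red-shifted bands near 3200 and 1566 cm⁻¹, where those species themselves absorb. I will list radical contents separately and recheck band positions for our compound. Unless bands near 3290 and 1655 cm⁻¹ outgrow the control and scattering agrees, I cannot claim any light-driven bonded assembly.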